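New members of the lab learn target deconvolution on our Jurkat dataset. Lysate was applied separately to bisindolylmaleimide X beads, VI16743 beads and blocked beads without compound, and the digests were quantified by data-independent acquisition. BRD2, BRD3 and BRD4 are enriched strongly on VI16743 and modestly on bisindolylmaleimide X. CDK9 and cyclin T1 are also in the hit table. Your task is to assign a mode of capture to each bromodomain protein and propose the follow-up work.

1. Look up the ligands before looking up protein interactions. Both are known to enrich these three proteins, bisindolylmaleimide X more weakly. Starting from interaction maps tends to hide real targets among supposed partners.

2. Read the family together. Only BRD4 has the C-terminal segment that recruits CDK9-cyclin T, so finding BRD2 and BRD3 above blocked beads points toward their shared bromodomains. CDK9 is expected on broad-spectrum beads regardless.

3. Enter "putative direct binder, probably through its bromodomains; indirect capture not excluded" for each. Do this even if you see no acetyl-lysine mimic, because binding does not require a familiar one. The wording stays cautious because neither ligand's record goes beyond enrichment.

4. Propose three independent competition series per resin. Soluble ligand checks specificity but also removes partners. A BET inhibitor tests the bromodomain route, and a CDK9-selective inhibitor tests the kinase route.

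5. Decide from the last two series. Release by the BET inhibitor alone supports direct binding, provided the kinase inhibitor did remove CDK9. Release in step with CDK9 under its inhibitor favors indirect capture.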